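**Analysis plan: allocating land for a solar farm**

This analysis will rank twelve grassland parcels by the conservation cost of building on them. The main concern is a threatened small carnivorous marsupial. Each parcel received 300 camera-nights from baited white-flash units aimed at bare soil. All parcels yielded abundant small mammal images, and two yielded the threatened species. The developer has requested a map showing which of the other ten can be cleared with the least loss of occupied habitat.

Before ranking, we will establish whether those ten blanks are informative, since cameras that readily photograph other mammals can overlook residents.

We will estimate p, independent target events per working camera-night, using identical stations on land independently known to be occupied. Reported camera performance is inconsistent, so this rate must be checked locally. Each blank parcel will be labelled with its detection chance, P = 1 − (1 − p)^300. Where P is low, the map will show "occupancy unresolved", and ranking will await a survey with a method shown to detect this species better.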